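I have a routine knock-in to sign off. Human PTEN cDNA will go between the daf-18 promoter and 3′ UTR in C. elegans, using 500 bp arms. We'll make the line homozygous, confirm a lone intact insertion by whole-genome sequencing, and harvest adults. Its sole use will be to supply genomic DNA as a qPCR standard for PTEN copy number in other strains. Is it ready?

This puts a foreign reading frame under a host gene's controls and verifies it only by sequence. Such inserts can be flawless on paper and functionally silent. Indeed, this very design leaves worms behaving like nulls despite making the mRNA, perhaps for want of protein. Behavioral rescue comes with the version carrying GFP::T2A, the unc-54 3′ UTR and a retained selection cassette.

For that to mislead me, though, something I measure would have to depend on PTEN working. We're extracting DNA and counting templates. A homozygote carries one insert per haploid genome whether it makes plenty of protein or none, and the sequencing establishes just that. I'll approve the plan unchanged.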